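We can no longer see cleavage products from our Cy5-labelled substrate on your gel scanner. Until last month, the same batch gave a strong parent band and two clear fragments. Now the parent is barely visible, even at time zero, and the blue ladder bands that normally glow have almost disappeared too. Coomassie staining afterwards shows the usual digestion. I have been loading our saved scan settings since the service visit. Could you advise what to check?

The likeliest problem is our scanner's red channel, either its settings or its hardware. Blue ladder bands normally fluoresce under red excitation, so losing them along with Cy5 points to detection, and your Coomassie result shows that the digestion is working.

Please check these in order:

- The saved method may no longer select the right optics, since a service can reset configurations or change filter positions. Create a new method from the Cy5 preset, with excitation at about 635 to 650 nm and an emission filter near 670 nm. We should also confirm that the installed filter matches what the software lists.
- The sensitivity or focus may have changed. Compare the gain or exposure with the metadata from a good scan, and check that the focal height suits a bare gel or glass plates, as appropriate. With a PMT, start around 500 to 600 V and adjust to just below saturation. Compare raw counts, since display contrast can mislead.
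- The red light source may be weak or misaligned, or the filter badly seated. We would need to take that up with the engineer, so please don't open the housing.

For a quick test, run fresh ladder and a few dilutions of undigested substrate, then scan the gel with both the saved and new methods. Do this before Coomassie staining, which quenches Cy5 and fluoresces in the same channel. If the new method restores the bands, save it and retire the old one.

If both scans are faint, take the same gel to another Cy5 imager. Strong bands there would confirm a fault with ours, so send us both images and an earlier good scan for the service call. If it is faint there too, try fresh substrate and running buffer.

Meanwhile, your digests will keep in sample buffer at minus 20°C in the dark. Include a reference sample on future gels, as intensities before and after the service may not be comparable.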